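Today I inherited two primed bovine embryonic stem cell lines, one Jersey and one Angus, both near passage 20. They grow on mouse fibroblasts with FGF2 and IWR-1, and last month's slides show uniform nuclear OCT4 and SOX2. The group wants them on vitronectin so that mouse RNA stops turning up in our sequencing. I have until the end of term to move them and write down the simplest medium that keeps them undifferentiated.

I need a dependable reference first. That means vitronectin and N2B27 containing 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Essential 6 and knockout serum replacement would be poor shortcuts. I will split 1:5 to 1:10 every three to four days and seed with 10 µM Y-27632. Flattening into a monolayer will not by itself mean differentiation.

The main decision concerns IWR-1. My instinct is to leave it alone, because these cells need it now and primed cells can make WNT. Yet the WNT it opposes probably comes from the fibroblasts I am removing. I have to ask the question afresh on vitronectin.

Once adapted, each line gets four arms for four to five passages, followed by growth comparisons and staining:

- IWR-1 alone should maintain OCT4 and SOX2.
- Medium without IWR-1 should do equally well.
- Adding 3 µM CHIR99021 without IWR-1 should activate WNT and erase both markers.
- The two compounds together should preserve them.

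The last two arms let me distinguish a culture with little WNT from cells that ignore it. I will also save feeder cultures and withdraw IWR-1 there, expecting loss.

Other groups report mixed outcomes, so I must see this in my own dishes. If either line fails on withdrawal alone, it keeps IWR-1 while I check for lingering feeders and endogenous WNT.

Separate growth factor dropouts come next. Removing FGF2 should kill the cultures in about two passages, and removing Activin A should make them differentiate.

My protocol will mark omission as provisional until I have checked karyotype, differentiation and stability beyond 30 passages. Derivation and feeder culture keep the inhibitor. I also cannot yet blame the fibroblasts, having changed the substrate and added Activin A. That would take feeder-conditioned medium, with and without IWR-1, at matched Activin A.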